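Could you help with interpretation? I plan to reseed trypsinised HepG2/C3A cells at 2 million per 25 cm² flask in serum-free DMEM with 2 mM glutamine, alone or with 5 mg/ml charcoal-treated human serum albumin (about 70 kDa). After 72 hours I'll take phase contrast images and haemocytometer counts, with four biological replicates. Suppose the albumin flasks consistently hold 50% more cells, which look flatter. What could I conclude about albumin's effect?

Let's start with what ordinary passaging relies on. It was developed for cells going back into serum, which stops trypsin and supplies attachment proteins. Our medium has neither function built in, so we should ask whether albumin merely rescues a rough reseeding. It could divert some residual trypsin as a competing substrate, but it is a poor inhibitor, and it tends to block adhesion to plastic. If we neutralise and wash the cells, then split one suspension between the flasks, trypsin rescue becomes an unlikely explanation. Soybean trypsin inhibitor would do this without introducing serum.

Next, could any macromolecule have the same effect through oncotic pressure? We have 5 g/l divided by 70,000 g/mol, or about 0.07 mM. That adds roughly 0.07 mOsm to a medium of over 300, and gives about 1.4 mmHg, against roughly 25 in plasma. To flatten cells by drawing out water, we would need an osmotic change of at least several percent, and we have about 0.02%. Ordinary evaporation does more, so we can set this aside as a likely cause.

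Then there is what we count. The number at 72 hours reflects attachment, division and loss. A 50% advantage is only about 0.6 of a doubling, which either extra division or better survival could supply in starved cells. Flatter cells also cover more plastic, but the haemocytometer avoids that illusion, provided we disperse these clumpy cells equally well.

We could therefore conclude that this albumin preparation increases net cell number and promotes a more spread shape in serum-free HepG2/C3A cultures. Charcoal treatment makes delivery of bound fatty acids a less likely explanation. To go further and say that albumin stimulates proliferation, we would add an early attachment count, EdU incorporation and a death measurement that includes floating cells.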